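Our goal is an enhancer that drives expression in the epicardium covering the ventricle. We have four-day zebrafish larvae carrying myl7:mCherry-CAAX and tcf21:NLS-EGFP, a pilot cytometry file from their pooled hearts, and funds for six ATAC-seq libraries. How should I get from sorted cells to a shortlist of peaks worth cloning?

The standard sort keeps EGFP and rejects anything red, but that discards the ventricular epicardial cells that are faintly mCherry-positive. Your peaks would probably lean toward the outflow tract, by an unknown amount. Before making libraries, locate the two-color cells in undissociated sibling hearts, using sensitive confocal imaging and individual planes to separate them from underlying muscle. If they are epicardial, extend your live singlet gate to take them, or give them their own tube. Call peaks with those cells represented, and test the shortlisted enhancers for ventricular expression.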